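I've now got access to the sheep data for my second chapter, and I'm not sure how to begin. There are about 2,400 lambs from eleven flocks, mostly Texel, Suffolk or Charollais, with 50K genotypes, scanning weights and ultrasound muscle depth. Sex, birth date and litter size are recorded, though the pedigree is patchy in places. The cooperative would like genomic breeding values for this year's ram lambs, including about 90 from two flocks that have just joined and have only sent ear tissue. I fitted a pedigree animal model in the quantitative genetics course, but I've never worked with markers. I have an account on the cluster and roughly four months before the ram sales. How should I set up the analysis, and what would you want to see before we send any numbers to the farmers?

I'd use single-step GBLUP, which is your animal model with pedigree and genomic relationships combined. BLUPF90 handles it well. If every recorded lamb is genotyped, plain GBLUP is simpler and about as good.

1. Send the ear tissue for genotyping now, on a compatible chip, as turnaround can take weeks. Ask those flocks for breed and sire details.

2. Spend the first month cleaning. In PLINK, drop animals below 90% call rate and SNPs below 95% or with minor allele frequency under 1%. Check duplicates, sex and parentage, and plot principal components to see the breeds.

3. In month two, fit a pedigree model as your baseline, then add markers. Include flock-year-management group, sex, litter size, scanning age and dam age if available, and test a maternal effect for weight. Account for breed, and ask whether the cooperative wants muscle depth adjusted for weight. Expect heritabilities around 0.2 to 0.4.

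4. In month three, validate twice. Hide the youngest lambs' records to mimic prediction in existing flocks, then hide whole flocks to mimic the newcomers. Random splits flatter you because siblings land on both sides.

5. Keep the last month for reruns and reports.

Before releasing anything, I'd want genomic predictions to match or beat the pedigree model within breed, with a slope near 1 when adjusted phenotypes are regressed on them. I'd also want shared sires or close relatives linking flocks, since otherwise genetics and management are hard to separate. Rank within breed, or within flock where links are weak, and give every value an accuracy.

The 90 newcomers need the most care, because their values rest on their relationship to your recorded lambs. If they fall outside your breed clusters or have few relatives, mark their values provisional or withhold them. Ask now whether they can be weighed and scanned with their flockmates, which is the cheapest way to improve their figures.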